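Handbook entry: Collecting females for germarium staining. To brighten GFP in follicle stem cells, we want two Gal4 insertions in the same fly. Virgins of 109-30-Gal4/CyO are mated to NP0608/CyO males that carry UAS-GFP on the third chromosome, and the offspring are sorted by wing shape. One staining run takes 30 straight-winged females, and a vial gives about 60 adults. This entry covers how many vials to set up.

1. Treat 109-30-Gal4 as a *sickie* (*sick*) mutant chromosome. It is inserted in that gene and fails to complement the lethal allele sick^NP0608, so expect about zero straight-winged adults instead of one third.
2. Do not scale up, because extra vials cannot supply a genotype that dies.
3. Cross each driver separately to UAS-GFP, which labels its cells while leaving one normal copy of *sick*.
4. To check for rare survivors, which have not been ruled out, score a pilot vial. No straight wings among n adults means a frequency below roughly 3/n, with 95% confidence.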